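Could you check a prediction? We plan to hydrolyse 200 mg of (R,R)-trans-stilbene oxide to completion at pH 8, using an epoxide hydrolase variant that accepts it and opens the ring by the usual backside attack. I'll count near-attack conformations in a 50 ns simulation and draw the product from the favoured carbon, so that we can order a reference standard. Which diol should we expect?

You are using an approach pose to forecast a completed reaction, which misleads when the outcome is settled further along. With phenyl rings on the reacting carbons, counts may well favour the wrong carbon, probably because clashes and conjugation take effect only near the transition state. For the cis epoxide, that would mean predicting the wrong enantiomer, and I would tell you to calculate both transition states.

But that error matters only if the two routes give different products. Your epoxide is trans, with identical substituents. Inverting one carbon gives the (R,S)-diol, inverting the other gives the (S,R)-diol, and these are the same achiral molecule. Whichever carbon your count favours, you will draw the right product. Go ahead, expect meso-hydrobenzoin, and order that standard.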